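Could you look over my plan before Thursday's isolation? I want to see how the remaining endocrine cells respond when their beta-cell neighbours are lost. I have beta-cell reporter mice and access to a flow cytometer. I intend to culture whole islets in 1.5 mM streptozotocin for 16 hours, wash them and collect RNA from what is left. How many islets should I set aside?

Set aside 70–100 per condition for a titration first. Although streptozotocin enters through GLUT2, expect 1.5 mM to kill nearly everything, including the neighbours you want. Selective loss is likelier near 1 mM, though that figure needs local confirmation.

Test vehicle, 0.5, 1.0 and 1.5 mM. Pool floating cells with dispersed islets, add viability dye, and express living beta and living non-beta cells as percentages of all cells, dead included. Divide each by its vehicle value. Collect RNA at a dose where the beta ratio drops and the non-beta ratio remains near one.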